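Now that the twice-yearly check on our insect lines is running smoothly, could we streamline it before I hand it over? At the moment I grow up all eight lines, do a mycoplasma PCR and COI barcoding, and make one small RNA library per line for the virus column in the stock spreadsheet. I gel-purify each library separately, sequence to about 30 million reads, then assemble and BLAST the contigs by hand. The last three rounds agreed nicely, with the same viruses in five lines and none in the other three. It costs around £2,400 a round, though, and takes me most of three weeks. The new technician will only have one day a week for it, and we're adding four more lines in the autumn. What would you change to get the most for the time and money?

I'd stop sequencing every line every round. Three concordant rounds give you a good baseline for the viruses you've found, and frozen stocks don't acquire new infections, so test each batch once when it's banked and monitor only what is in culture.

For growing lines, run mycoplasma PCR every month or two and a virus panel twice a year. Design RT-qPCR assays from your existing contigs and run the whole panel on each line, since spread from a neighbour is the main risk. Include a host gene, a positive control and a no-RT control. Add a densovirus PCR on DNA, with two viral targets, even if it has never appeared in your contigs. Keep COI barcoding for arrivals, new banks and cultures that look wrong. Have users hand in frozen pellets, so the technician needn't grow anything up.

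Before handing over, check the three negatives by a different method. Small RNA assembly relies on the cells processing viral RNA, so it can repeatedly miss viruses that yield few siRNAs, especially in RNAi-defective lines such as C6/36. Mosquito cells can also carry densovirus without yielding any small RNAs from it. How often is unknown, but extra depth or repeat libraries won't rule it out. I'd run the densovirus PCR on all twelve lines and send them for one round of rRNA-depleted total RNA sequencing, at roughly 20 to 30 million reads each with depletion suited to insects. Add any new finds to the panel, and quarantine the four newcomers until their results are back.

After that, outsource sequencing for new lines, new master banks and unexplained changes, always alongside the panel. Small RNA libraries remain useful when you want evidence that a virus is being targeted by RNAi. For those, pool the indexed libraries and cut one gel, and subsample your old data to see whether five to ten million reads recovers your known viruses. Put assembly and database searching into one script, so only new hits need a human eye.

Routine rounds should then take three or four of the technician's days and probably a few hundred pounds, after the one-off sequencing cost. Run the first together from a written protocol, and change "none" in the spreadsheet to "undetermined; no viral small RNAs detected". Use "not detected" only after a controlled negative direct test, with the virus, method and date.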